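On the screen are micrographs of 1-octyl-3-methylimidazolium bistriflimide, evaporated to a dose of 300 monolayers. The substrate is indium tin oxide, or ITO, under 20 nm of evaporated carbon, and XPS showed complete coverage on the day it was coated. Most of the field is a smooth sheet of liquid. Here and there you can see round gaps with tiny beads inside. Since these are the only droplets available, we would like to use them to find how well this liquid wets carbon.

Pictures like these can arise when accumulating liquid moves the carbon itself, leaving pinholes whose floors are ITO. Fit those beads and you may be measuring wetting of the oxide. Our XPS result only describes the surface before any liquid arrived.

So first identify the floor. Zoom to between 20,000 and 100,000 times in the SEM, and compare its texture with undosed ITO and undosed carbon. Then use AFM to look for a step near 20 nm. Indium returning in XPS would add support, although liquid can conceal it.

Next, find a dose the coating survives. For bistriflimides, anticipate trouble by around 200 monolayers, and sooner for some other salts. Such limits rest mostly on qualitative imaging, so establish yours with 25, 50, 100, 150, and 200 monolayers, dosing separate bare slides alongside. Compare the surfaces only below the first damage, away from coating edges, with their roughness in mind.

And if the intact samples have no beads to fit? Then report a continuous film, which is itself evidence of good wetting.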